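Desthiobiotin is a small tag used to pull molecules onto beads. Built into a probe that crosslinks to RNA, it can collect so much unrelated RNA that the true target disappears, probably because it or its linker binds weakly. Even a modest accessory can bring attractions of its own.

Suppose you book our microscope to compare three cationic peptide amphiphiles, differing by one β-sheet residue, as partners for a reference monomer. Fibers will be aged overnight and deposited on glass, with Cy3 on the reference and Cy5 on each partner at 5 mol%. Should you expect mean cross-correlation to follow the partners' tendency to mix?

You would be measuring small differences in weak interactions through groups that can interact as well. Such additions can outweigh the difference of interest. Here the dyes take the capture tag's role, probably shifting repulsion, hydrogen bonding and hydrophobicity differently for each monomer. Unlike the RNA background, this error has no established direction, so a convincing order could still be wrong. Tagging afterwards helps the RNA probe because crosslinks have already fixed its contacts, and your fibers have no such lock.

Cross-correlation can change in both mean and distribution when the dyes are exchanged, even at 5 mol% far from the β-sheet segment. We ask you to prepare both assignments, making six samples. If the swap reorders the partners or shifts scores about as much as they differ, don't rank from our images. Base your order on unlabeled fibers, where nonadditive circular dichroism near 220 nm and converging monomer exchange rates in D2O, followed by mass spectrometry, together indicate better mixing.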